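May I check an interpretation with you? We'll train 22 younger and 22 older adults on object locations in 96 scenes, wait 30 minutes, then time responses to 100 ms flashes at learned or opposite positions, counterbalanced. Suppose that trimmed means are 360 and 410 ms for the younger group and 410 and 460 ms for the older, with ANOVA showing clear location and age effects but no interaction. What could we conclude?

You could conclude that memory for location speeds responses by about 50 ms in both groups, and that older adults are about 50 ms slower overall, with no detectable loss of that benefit.

Could general slowing be hiding a smaller proportional benefit? The gain is 50/410, or 12%, for the younger group and 50/460, or 11%, for the older. An exactly proportional benefit would be 56 ms in the older adults, only 6 ms more than you observe. That is small beside the effect and probably well within sampling error at 22 per group, so the interpretation holds on either scale. The interaction's confidence interval will show how large an age difference you can exclude.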